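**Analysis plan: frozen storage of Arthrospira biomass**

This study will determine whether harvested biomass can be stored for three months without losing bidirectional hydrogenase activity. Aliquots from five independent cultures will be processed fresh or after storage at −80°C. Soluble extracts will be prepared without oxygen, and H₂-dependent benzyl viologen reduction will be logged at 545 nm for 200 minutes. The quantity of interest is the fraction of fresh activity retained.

**Eligible samples.** The primary analysis will use extracts that have been anaerobically desalted, assayed for protein and then adjusted to 0.5 mg/mL with 2.5 mM fresh reduced glutathione. Oxygen-free preparation alone can leave rates roughly halved and traces short-lived, so losses in the extract could be confused with storage damage.

**Validation.** Transfer of this treatment to Arthrospira is uncertain. Before storage begins, a single extract will be tested as prepared, after desalting, and after desalting plus glutathione. Thiol-only and hydrogenase-free controls must show no dye reduction. Reoxidation will be assessed by exposing prereduced viologen to hydrogenase-free extract.

**Outcomes.** The steepest 30-minute slope will be primary, because lags bias initial rates. Minutes 0–30 and 120–150 will be secondary. Net activity in µmol H₂/min/mg will equal (blank-corrected absorbance change per minute × reaction mL)/(2 × absorbance per mM × mg protein). Stored-to-fresh ratios will be calculated within each culture after averaging replicate wells.

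**Deviations.** Air-exposed extracts will be replaced, since seconds of exposure can remove most activity and thiol restores only part.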